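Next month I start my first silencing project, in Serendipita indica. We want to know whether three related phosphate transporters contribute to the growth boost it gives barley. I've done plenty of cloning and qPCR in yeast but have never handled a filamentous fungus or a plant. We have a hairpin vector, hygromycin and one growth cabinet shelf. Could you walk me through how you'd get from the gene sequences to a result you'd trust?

I'd silence all three transporters together, then compare several independent transformants with empty-vector controls at low and high phosphate. Allow six to nine months.

1. Pilot the growth boost with wild-type fungus now, since it depends heavily on conditions. Check when each transporter is expressed in colonised roots.
2. Choose 300 to 400 bp with long identical stretches across all three genes, or join 200 bp from each. Exclude 21-base matches to other fungal or barley transcripts. Build a second, non-overlapping hairpin to test specificity, and check that your promoters work in this fungus, whose own TEF and GPD are usual.
3. Grow it on complex medium at 28°C and run a hygromycin kill curve around 80 µg/ml.
4. Protoplast young mycelium and PEG-transform with about 10 µg of linearised plasmid. This is the fiddliest step, so include no-DNA plates with and without selection. Expect colonies in about two weeks.
5. Subculture twice on selection, then shortlist from 15 to 20 lines by qPCR in low phosphate, using fungal TEF as reference and gene-specific primers outside the hairpin. Freeze stocks early, because silencing can fade.
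6. Surface-sterilise barley, germinate for three days, and soak the roots for two hours in 500,000 chlamydospores/ml. Grow in sterile washed sand at 22°C with 16-hour days, feeding roughly 20 µM or 1 mM phosphate.
7. Measure each transporter in triplicate roots colonised by shortlisted lines, wild type or empty vector, early and late. In fungal pathogens, genes silenced in culture can escape or exceed wild-type levels in the host, and your mutualist may behave similarly. Keep three lines per construct, ideally with 70% knockdown of every gene in roots. If one always escapes, redesign or limit your claim to the others.
8. Compare mock, empty vector and silenced lines, with eight to ten randomised pots each, in batches that fit your shelf. Give each pot its own saucer to prevent cross-inoculation, and repeat three times.
9. At four to five weeks, measure shoot dry weight and phosphorus, colonisation by fungal versus barley DNA, and each gene's knockdown in roots.

I'd trust a reduced boost and lower shoot phosphorus with both hairpins, strongest at low phosphate, with colonisation unchanged. If colonisation falls, you may simply have a weaker fungus. Single-gene hairpins are worthwhile once the triple shows an effect.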